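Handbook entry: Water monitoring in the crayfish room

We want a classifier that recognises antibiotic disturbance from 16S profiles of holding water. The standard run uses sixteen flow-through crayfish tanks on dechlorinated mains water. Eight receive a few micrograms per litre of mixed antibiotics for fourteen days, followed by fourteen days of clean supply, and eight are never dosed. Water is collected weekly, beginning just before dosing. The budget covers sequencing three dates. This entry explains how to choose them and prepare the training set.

Label water by how far it differs from controls on the same day. Calling everything after dosing disturbed assumes that water holds a shift as long as an animal does. In fish tanks, the water signal can fade within a week of washout while skin remains altered. Control-like positives then invite false alarms and encourage the classifier to memorise tanks.

1. Filter and freeze water at every collection, so that you can add dates later.
2. Sequence dosed and control tanks from day 14 first. A low-dose shift can take two weeks to become clear, so this date offers the best contrast.
3. Add the baseline, which reveals existing tank differences. Spend the third date on washout to test fading, or on day 7 to test early detection.
4. Label baseline and control water undisturbed. Label dosed day 14 water disturbed once step 6 confirms it, and treat dosed day 7 water as uncertain.
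5. Provisionally label dosed tanks on days 21 and 28 "no detectable disturbance". Record exposure history separately, because it answers a different question.
6. Set aside two tanks per group. Using the rest, calculate Bray–Curtis dissimilarities at equal read depth and run PERMANOVA within each date, permuting whole tanks. Same-day controls matter because untreated water drifts too.
7. Compare dosed-to-control distances with control-to-control and baseline distances. Call washout water disturbed only if excess divergence remains, and omit ambiguous sets.
8. Read R², the treatment sum of squares divided by the total, alongside p. With n independent samples in two groups, it averages 1/(n−1) by chance, or about 0.09 for twelve tanks.
9. Check that scores in the reserved tanks rise during dosing and fall afterwards, which shows that the classifier follows the disturbance.

These timings rest on limited fish evidence, so let steps 6 and 7 establish them for crayfish. Control-like water does not prove that the animals have recovered.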